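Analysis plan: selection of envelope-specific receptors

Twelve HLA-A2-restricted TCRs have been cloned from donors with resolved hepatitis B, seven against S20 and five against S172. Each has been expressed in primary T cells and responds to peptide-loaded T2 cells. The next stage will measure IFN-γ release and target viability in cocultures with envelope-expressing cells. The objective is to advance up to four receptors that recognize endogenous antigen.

An antigen-positive line can reveal one epitope and miss another from the same protein. Targets will therefore be qualified separately for S20 and S172.

**Panel.** The initial screen will vary both antigen level and background, using HepG2.2.15 (low envelope), HepG2-SML (high envelope) and HLA-A2-positive HeLa transfected with full-length, epitope-matched S. Each background will have an antigen-negative counterpart. Ratios will span 1:1 to 1:50, based on TCR-positive effectors.

**Qualification.** A target qualifies for an epitope when any TCR against that epitope responds antigen-specifically. If none does, results will be coded as uninformative, and both higher expression and another background will be tried.

**Exclusion.** Nonrecognition will be assigned only on qualified targets. Reactivity to antigen-negative cells will also exclude a receptor.

**Ranking.** Survivors will be compared within epitopes, including function in purified, transduced CD4 cells. Finalists will be confirmed on infected HLA-A2-expressing HepaRG.

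**Limitations.** Evidence for missed S172 responses is sparse and their cause unsettled. Discordance will be examined by varying expression within one background. No panel result establishes presentation in patients.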